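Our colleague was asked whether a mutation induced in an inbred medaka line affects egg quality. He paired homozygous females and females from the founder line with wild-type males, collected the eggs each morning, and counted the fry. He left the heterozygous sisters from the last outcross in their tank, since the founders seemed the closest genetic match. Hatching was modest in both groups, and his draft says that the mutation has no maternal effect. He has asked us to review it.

The conclusion is premature, because the founders' own modest hatching needs explaining. Their eggs might fail before first cleavage while the mutants' embryos fail later, leaving similar numbers of fry.

He should repeat the crosses with the heterozygous sisters included. The founders must stay, since sisters can mask recessive background faults and make the mutation look too severe. Most importantly, he should fix eggs at two known times during cleavage, at least 150 per cross, and count stained nuclei to assign division cycles. Support for this design is limited and comes from flies, so he must establish suitable times and the founders' arrest stage himself.

Next he should model cycle on maternal genotype and time by ordinal regression, applying Holm's correction to the three pairwise comparisons. He should rerun it after dropping embryos at the founders' arrest stage from every group, and present both versions with the proportions dropped.

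Mutants that lag behind two now-matching controls would overturn his draft. Mutants resembling founders would leave background a sufficient explanation, although only outcrossing or rescue could expose an effect at that same stage.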